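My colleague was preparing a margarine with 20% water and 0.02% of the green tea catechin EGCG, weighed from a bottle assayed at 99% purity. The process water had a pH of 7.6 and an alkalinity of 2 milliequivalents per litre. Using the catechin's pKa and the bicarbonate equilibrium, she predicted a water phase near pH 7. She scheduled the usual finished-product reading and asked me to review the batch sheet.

Her calculation is appropriate, and the batch can go ahead. Predictions from a named active compound fail when that compound is a small part of a formulated product. A tea powder containing only a fifth catechins, for example, may include stabilising acid and give a pH two or more units lower than expected.

This material is 99% EGCG, so the compound she modelled is essentially everything she is adding. Dividing 0.02% by the water fraction of 0.20 gives about 1 g/L. Impurities therefore contribute only about 10 mg/L. Even if they were all citric acid, they would supply less than 0.2 milliequivalents per litre, under a tenth of the water's alkalinity.

With a pKa near 8, the catechin should lower the pH only modestly, and a value around 7 is sensible. There is no reason to investigate acidulants or revise the prediction. She should make the margarine, melt a sample at 80 °C, and read the separated water at room temperature as her routine check.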